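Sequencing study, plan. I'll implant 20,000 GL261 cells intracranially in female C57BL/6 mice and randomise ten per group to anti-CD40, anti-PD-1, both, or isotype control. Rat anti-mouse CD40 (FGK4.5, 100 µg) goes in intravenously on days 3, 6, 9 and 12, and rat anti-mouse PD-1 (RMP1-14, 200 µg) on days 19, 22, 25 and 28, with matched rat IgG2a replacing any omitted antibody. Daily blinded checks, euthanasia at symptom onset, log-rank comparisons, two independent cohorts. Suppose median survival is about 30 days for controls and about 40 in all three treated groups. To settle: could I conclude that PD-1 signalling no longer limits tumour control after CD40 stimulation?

My key comparison is the combination against anti-CD40 alone, and it only tests PD-1 if the second antibody actually blocks it. The anti-PD-1 group seems to show that the drug works, so I need to ask whether that evidence transfers to the combination mice.

Both groups receive rat IgG2a on days 3–12, which looks as though it should cancel any response to foreign protein. But one receives an inert antibody, while the other receives an antibody that binds and strongly activates B cells and dendritic cells. FGK4.5 is effectively both antigen and adjuvant, and RMP1-14 shares its rat IgG2a constant regions. By day 19, sixteen days after priming, the combination mice could have much higher anti-rat titres, which each further dose would boost. The isotype control matches the protein load but not this immunisation.

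To change the answer, those antibodies would have to cut days of PD-1 occupancy down to brief or partial coverage. That is quite plausible after four priming doses, and it would give exactly this result, with the combination behaving like anti-CD40 alone. Rapid illness after injection could also reflect anaphylaxis and be scored as tumour symptoms.

I also wonder whether day 19 is simply too late, but the ten-day gain with anti-PD-1 alone argues against that, provided exposure is comparable.

So I could not conclude that PD-1 has stopped limiting tumour control. I could say only that this schedule added no detectable survival benefit, with accelerated anti-PD-1 clearance a leading explanation. I would measure anti-rat IgG before day 19, then compare RMP1-14-specific serum levels and T-cell PD-1 occupancy between the two anti-PD-1 groups after the first and later doses. Better still, I would repeat the experiment with murinised antibodies. A continued lack of benefit despite verified, sustained blockade would support the biological interpretation.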